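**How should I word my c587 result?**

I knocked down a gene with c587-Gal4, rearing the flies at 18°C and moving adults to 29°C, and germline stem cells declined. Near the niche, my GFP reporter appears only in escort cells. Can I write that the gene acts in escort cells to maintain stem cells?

Most people would read the site of action off the GFP, but RNAi can work where the reporter is invisible. With c587, expect depletion in cap cells as well as escort and early follicle cells, even on your schedule. The evidence covers few proteins, so stain for yours under identical conditions. Identify cap cells independently of Gal4, and divide their background-subtracted signal by that of control cap cells. If it is reduced, write "cap cells, escort cells or both" until another driver or cell-specific rescue, checked by staining, separates them.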